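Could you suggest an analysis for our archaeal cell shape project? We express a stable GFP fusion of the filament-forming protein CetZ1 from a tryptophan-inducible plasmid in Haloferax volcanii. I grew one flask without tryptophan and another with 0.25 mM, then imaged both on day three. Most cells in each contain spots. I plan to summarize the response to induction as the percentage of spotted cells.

Measure spot number, size and background-subtracted intensity too, using identical, unsaturated settings. Stationary-phase leak can make spots as common as induction does, so your percentage could hide a roughly tenfold brightness difference. Look for several small, dim spots without tryptophan and one large, bright focus with it.

Then dilute each culture into its own medium and image at 0, 6, 12 and 18 hours. Leak spots should clear by about 12 hours. Persistent bright foci are probably aggregates, calling for weaker or shorter induction. These expectations rest on one fusion, so check them for CetZ1.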